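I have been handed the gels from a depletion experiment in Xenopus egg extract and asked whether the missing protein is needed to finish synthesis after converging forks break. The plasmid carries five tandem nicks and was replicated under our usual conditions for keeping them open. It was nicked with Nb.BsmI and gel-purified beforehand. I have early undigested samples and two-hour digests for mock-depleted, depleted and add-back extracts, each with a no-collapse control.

Five nicks in a row make me pause. With stacked Cas9 nickase targets, completion can vanish, probably because the enzyme stays on the DNA, and I would want a single target instead. But these nicks came from an endonuclease that was purified away, so that concern does not apply.

I will keep the substrate and analyze it normally. I will get the collapsed fraction f from the early lanes, then compare the normalized spanning fragment with 1 − f/2, allowing for replication efficiency. If depletion lowers it to that baseline and add-back restores it, I will report a requirement.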